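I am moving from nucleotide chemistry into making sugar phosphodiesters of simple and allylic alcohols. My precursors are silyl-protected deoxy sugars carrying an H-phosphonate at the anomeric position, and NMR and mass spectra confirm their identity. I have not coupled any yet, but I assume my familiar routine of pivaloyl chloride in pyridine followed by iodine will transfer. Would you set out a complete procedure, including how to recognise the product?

The change that matters most is to replace pyridine with 2,6-lutidine throughout. Once activated, your anomeric phosphorus group leaves readily, and solvent pyridine can take its place. An N-glycosyl pyridinium salt may then be a major by-product. The methyl groups flanking lutidine's nitrogen obstruct this substitution. Either stage could be vulnerable, so the oxidant must also be free of pyridine.

1. Evaporate toluene from the H-phosphonate salt and leave it under vacuum overnight.
2. Take it up in dry lutidine, using 1–2.4 mL per 0.1 mmol. Add 4–5 equivalents of alcohol and stir for ten minutes.
3. Drip in 2.5–4.5 equivalents of pivaloyl chloride at room temperature, choosing the top of that range for simple alkanols.
4. Allow about 22 hours, in place of the minutes you are used to, and sample for ³¹P NMR. Stop at completion, since cyclic disiloxane groups open on prolonged reaction.
5. Cool to 0 °C, add 1.5 equivalents of iodine in 50:1 lutidine/water (1 mL per 0.1 mmol) and stir for an hour.
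6. Add thiosulfate in triethylammonium bicarbonate buffer, then extract into chloroform.
7. Run a silica column with 0–10% methanol in chloroform containing 1% triethylamine, repeating if necessary. Wash with the buffer to obtain the triethylammonium salt.

In CDCl₃, look for a phosphorus signal near −2 ppm and a 6–7.5 Hz coupling between phosphorus and the anomeric proton. Peaks near −5 and −9 ppm indicate pivaloyl phosphonate and pivaloyl phosphate, respectively. If your allylic alcohols give much of these, try five equivalents of alcohol, 2.5 of pivaloyl chloride and less solvent. Gel filtration after deprotection removes the remainder.

Plan on about 40% with simple primary alcohols and 25–45% with terpenols. The evidence is narrow and the gain over pyridine is unmeasured, so check each new sugar on a small portion first.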